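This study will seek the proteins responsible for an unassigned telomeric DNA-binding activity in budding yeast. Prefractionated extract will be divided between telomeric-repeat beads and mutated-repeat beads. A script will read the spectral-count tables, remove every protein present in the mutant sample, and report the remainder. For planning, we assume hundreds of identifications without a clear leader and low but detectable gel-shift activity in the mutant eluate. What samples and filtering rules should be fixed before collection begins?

The exclusion rule is unsafe with an active control, because the script could delete the factor itself. We will therefore address sample preparation before filtering.

1. We will pilot a crossed design, moving each supernatant to fresh beads of the opposite type. Telomeric beads should take up much of the factor, leaving little for the mutant beads that follow. The design is adequate for fly Elba, but we treat any advantage over one pass in yeast as an open question.
2. The pilot will use equal bead volumes in both rounds. All four eluates will be examined by gel shift and silver stain, with the first pair representing a single pass. These assays will decide the design, whether or not any cleanup comes from sticky proteins being lost on the first beads.
3. For a full cross, extract will be brought to 0.15 M KCl with 15 µg/mL poly(dI-dC) and divided equally. The experimental half will go onto mutant beads and the control half onto telomeric beads, at about 60 µL per 6 mL, in successive 1 mL loads of one hour each.
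4. Each supernatant will then receive about 33 µL of fresh opposite beads. After washes of increasing salt and elution with 1 M KCl, we will require an active telomeric eluate and a nearly inactive control.
5. The script will subtract control proteins only when that requirement is met. Otherwise, it will flag shared proteins and retain both counts. It will sort by descending telomeric spectral count, since over a hundred proteins may survive subtraction.
6. Leading candidates will be assayed individually and in combination, as a subunit may be inactive alone. Oligonucleotide competition and antibody supershift of the native complex will confirm the assignment.

We will collect crossed samples if the pilot shows reduced background or control activity while keeping most telomeric activity. If it does not, we will collect single-pass samples and run the script with shared proteins retained.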